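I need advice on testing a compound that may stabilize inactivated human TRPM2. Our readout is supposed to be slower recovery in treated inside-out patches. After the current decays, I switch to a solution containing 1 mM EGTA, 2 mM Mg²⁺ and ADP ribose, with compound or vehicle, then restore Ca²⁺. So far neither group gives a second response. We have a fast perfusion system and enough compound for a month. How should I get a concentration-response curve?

You need a vehicle control that recovers before you can detect slowing. Your solution probably prevents that, since 1 mM EGTA leaves around 1 nM free Ca²⁺. A ligand that promotes inactivation must bind more tightly to the inactivated state, and human TRPM2 seems to retain Ca²⁺ even at this level. The recovery rate is approximately k₀/(1 + [Ca²⁺]/K), with k₀ the Ca²⁺-free rate and K that state's apparent dissociation constant.

1. Replace the wash with 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, brought to pH 7.1 with NaOH. This is the decisive change, giving a calculated free Ca²⁺ in the low picomolar range. For any substitute chelator, multiply its apparent dissociation constant by total contaminating Ca²⁺ and divide by unbound chelator. Intermediate levels are untested.

2. Remove your Mg²⁺, because it competes for CDTA. Remove the ADP ribose too, because it stabilizes the Ca²⁺-bound inactivated state.

3. Put 10 µM dioctanoyl-PIP₂ in all baths to maintain the lipid, and 200 µM AMP to block TRPM4-like currents. Use 1 mM EGTA in the pipette.

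4. Inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺. Switch rapidly to the wash, and sample from ten seconds to several minutes with 1–2 s agonist pulses. Use few, as recovered channels inactivate again unusually fast.

5. Normalize to the initial peak and fit against accumulated wash time, omitting the pulses. Extract a time constant and a plateau, which should fall short of full recovery.

6. Validate with equal EGTA and CDTA washes, in that order, on one patch. A response only after CDTA supports trapping. Zebrafish TRPM2 can serve as a positive control.

7. Then add compound to the wash and plot both fitted parameters against its concentration.

Confirm that your baseline is reproducible, since the human evidence is qualitative. CDTA might also extract structural metals, and these results will not establish what happens at cellular Ca²⁺ levels.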